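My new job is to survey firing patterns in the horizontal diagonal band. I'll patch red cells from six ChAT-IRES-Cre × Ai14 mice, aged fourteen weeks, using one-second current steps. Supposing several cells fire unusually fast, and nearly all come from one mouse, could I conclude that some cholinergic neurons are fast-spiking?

I'd be inferring present identity from a lifetime record. Once recombination happens, however early or inappropriately, a cell stays labeled. A mouse with stray Cre activity could thus hand me noncholinergic neurons, whose speed I'd credit to cholinergic ones.

That doesn't condemn the cross. In the basal forebrain, ChAT-Cre crosses usually reach 97% specificity or better, comparable to adult virus. It's Vgat-IRES-Cre for which virus is preferable, because that cross can mark most cholinergic cells too. Still, labs and individual animals vary, so color alone won't support my claim.

I'll fill cells with biocytin, stain for ChAT, and inspect every mouse, excluding any with obvious off-target labeling. Within the recording region, double-labeled cells should make up at least 95% of red cells. If our cross falls short, I'll give reporter-free ChAT-Cre adults about 30 nl of Cre-dependent AAV, wait four weeks, and repeat the staining before patching.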